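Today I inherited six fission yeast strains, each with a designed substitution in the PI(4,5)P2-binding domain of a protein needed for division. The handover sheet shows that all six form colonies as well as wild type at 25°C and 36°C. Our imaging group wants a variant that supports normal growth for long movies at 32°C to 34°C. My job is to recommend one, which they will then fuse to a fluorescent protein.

Nobody has grown these strains where they will be used. It is tempting to say that 25°C and 36°C bracket the range, but in budding yeast a lipid-pocket mutant can fail at 35°C and grow two degrees higher, possibly because heat supplies more PI(4,5)P2. Our hottest plate could likewise be hiding a defect. The evidence is narrow, and I do not know whether it extends to fission yeast, but a few plates will check these strains.

I will spot serial dilutions of all six with wild type at 25, 30, 32, 33, 34, and 36°C, measuring the actual shelf temperatures and comparing each mutant with the control on its own plate. If growth dips and returns, I will repeat the series before trusting it. I will recommend only a variant that matches wild type at the imaging temperatures.

For now, I am amending the sheet to say that intermediate temperatures are untested. The fluorescent fusion will need the series again, because changing a construct can change where it fails.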